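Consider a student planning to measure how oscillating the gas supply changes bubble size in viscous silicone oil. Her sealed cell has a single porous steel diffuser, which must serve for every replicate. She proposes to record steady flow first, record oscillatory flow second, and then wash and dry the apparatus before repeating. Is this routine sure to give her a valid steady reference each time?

No. It is the right routine, but she must verify that each cleaning restores the starting state.

Without it, she risks understating the oscillator's effect. In sealed cells containing imidazolium ionic liquids and sintered alumina, prior oscillation can reduce steady bubble diameter by roughly a third, so a late reference can remove half or more of the measured difference. Whether oil and steel do likewise cannot be assumed. Nor can she count on a pause, since the time needed for recovery is unknown.

She should begin with a clean, dry diffuser, shield it from oscillation during setup, and record all steady values once size is stable. She then oscillates at the same outlet flow and expresses the decrease as a fraction of the initial diameter. Any steady measurement after that is a third condition, reported with its time since switching.

After draining, cleaning and thorough drying, she measures steady flow again. If the original baseline returns within its normal scatter, she proceeds. If it does not, she should clean and dry again or replace the diffuser before collecting another replicate.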